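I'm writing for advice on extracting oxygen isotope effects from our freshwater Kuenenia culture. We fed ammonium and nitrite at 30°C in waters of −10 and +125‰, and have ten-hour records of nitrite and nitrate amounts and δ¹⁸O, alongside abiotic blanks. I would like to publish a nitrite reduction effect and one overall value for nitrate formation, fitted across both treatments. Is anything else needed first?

A genuine isotope effect stays the same whatever the water's δ¹⁸O. Your estimates should pass that test before you combine them. With fast nitrite–water exchange they may fail it, probably because the label amplifies unmodelled exchange. Fitting across both treatments would mix that error into the published numbers.

Repeat the incubation with +25 and +55‰ added, using three bottles per water and apportioning each culture batch across all four. Two endpoints alone make drift hard to distinguish from scatter.

Solve the mass balances independently for each bottle. Use k(δwater + εeq − δnitrite) for exchange, with εeq near 12‰ and k equal to the blank rate plus a fitted cellular rate. Your overall value is E in δnew nitrate ≈ ⅔δnitrite + ⅓δwater − E. Chart it and all other parameters against δwater, because E too can wander, possibly enough to change sign.

Publish pooled values only if the charts are level. If they tilt, refit at several shared, fixed rates and state the leftover drift as model uncertainty. Experience here is slight, so even your unlabelled estimates remain provisional.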